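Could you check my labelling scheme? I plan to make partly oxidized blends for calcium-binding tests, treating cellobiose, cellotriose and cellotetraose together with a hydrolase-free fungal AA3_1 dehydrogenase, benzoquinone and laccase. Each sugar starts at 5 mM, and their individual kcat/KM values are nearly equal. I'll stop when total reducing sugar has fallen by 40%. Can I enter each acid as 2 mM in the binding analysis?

Chain cleavage would be the usual concern, but your enzyme is free of hydrolases. I'm less comfortable with dividing a total among competitors according to how each behaves alone. Separate assays never observe competition, so any preference that appears only in company goes unrecorded, and the total can't reveal it.

Your 40% could conceal much more cellotetraose oxidation than cellobiose oxidation. You would then credit the short acid with binding that belongs to the long one.

An AA3_1 enzyme can favour longer chains in a mixture despite matching constants, and even matching separate time courses. The reason is unknown and the evidence comes from one enzyme, so measure yours before writing labels. Run each sugar alone and all three together, in triplicate, with your actual benzoquinone and laccase system, giving the blend three times both enzymes. Sample at about 1, 3, 7 and 24 hours. Quantify all three sugars and all three acids by hydrophilic interaction chromatography with evaporative light scattering detection, each against its own quadratic calibration. Analyse every stopped batch that way too, and enter those concentrations in the binding analysis.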